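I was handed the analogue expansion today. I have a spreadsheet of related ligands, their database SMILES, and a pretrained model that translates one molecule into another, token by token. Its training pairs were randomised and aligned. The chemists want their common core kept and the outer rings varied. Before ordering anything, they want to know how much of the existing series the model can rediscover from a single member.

What tells this model which part to keep? Probably position, since its training pairs tended to share their beginnings. The database strings may lead with an outer ring, which would survive while the core got rewritten. Random starting atoms would scatter that protection across the molecule. I need the core at the front.

I'll match it by substructure, shuffle repeatedly with RenumberAtoms, and export with canonical=False. Starting on a core atom won't be enough, because the traversal can wander off. I'll inspect _smilesAtomOutputOrder and choose, for each ligand, one string that opens in the core and finishes it soonest.

I can also preload the decoder with the opening core tokens, provided they don't lock a site we want changed. Then I'll draw thousands of samples per ligand at temperature 1.2.

Support for this is narrow, so I'll pilot it against canonical and randomly rooted inputs. Both core retention and the fraction of known Bemis–Murcko scaffolds recovered, leaving out each input's own, should go up.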